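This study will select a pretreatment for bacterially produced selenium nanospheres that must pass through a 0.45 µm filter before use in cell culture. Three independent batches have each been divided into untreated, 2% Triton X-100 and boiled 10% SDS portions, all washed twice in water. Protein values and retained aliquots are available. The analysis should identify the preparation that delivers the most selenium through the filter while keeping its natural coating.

We will not use protein retention to predict filter passage. Particles exposed to Triton can keep more of their lipid-rich cap than SDS-boiled particles and still form more aggregates, which a filter may trap.

Aggregation will therefore be assessed first, on unfiltered aliquots, because filtration would remove the evidence. We will obtain triplicate diameter, polydispersity and zeta potential values in water. Where polydispersity is high, electron microscopy across several fields will take precedence over the reported diameter.

Cap retention will be a separate endpoint. Lipid, protein and carbohydrate will be determined on resuspended pellets, normalized to dry mass, and expressed as treated/untreated within each batch.

No direction will be assumed for SDS. Its effect ranges from no detectable enlargement to increasing diameter with cap removal, and this unexplained conflict occurs even with the same strain.

Finally, we will calculate recovery as filtrate selenium divided by input selenium and weigh it against cap retention. Since laboratories report inconsistent detergent effects, any recommendation must hold in all three of our batches.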